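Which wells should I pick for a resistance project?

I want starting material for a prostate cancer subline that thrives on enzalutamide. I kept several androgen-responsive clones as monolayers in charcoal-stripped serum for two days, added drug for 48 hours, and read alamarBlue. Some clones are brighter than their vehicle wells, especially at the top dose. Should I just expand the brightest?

Brightness is cell number multiplied by dye reduction per cell. In androgen-deprived monolayers, enzalutamide can raise the signal while DNA and ATP stay flat or dip, so your brightest clones may have gained no cells. Cell-free blanks won't reveal this.

Rank the clones by DNA content or direct counts in matched wells, each relative to its own stripped-serum vehicle. Call a clone growth-stimulated only if those rise. The enzalutamide evidence comes from one line in one laboratory, so compare fluorescence with DNA for each of your clones.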